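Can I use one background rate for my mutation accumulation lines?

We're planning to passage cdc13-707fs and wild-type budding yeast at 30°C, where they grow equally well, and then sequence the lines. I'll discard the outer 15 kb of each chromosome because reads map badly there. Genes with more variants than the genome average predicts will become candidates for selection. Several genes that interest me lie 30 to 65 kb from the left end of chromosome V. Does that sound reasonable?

Those genes could collect extra variants without any selection. Despite normal growth, this mutant has hypermutable single-stranded DNA reaching about 70 kb into that arm, far past your mask. Rates are around sevenfold higher near 30 kb and fourfold higher near 50 kb, returning to normal just beyond 90 kb.

Compare mutations per base per generation between mutant and wild-type lines in matching windows. If counts are sparse, measure CAN1 reporter rates at matching positions at 30°C. Then judge each candidate against the mutant's local rate.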